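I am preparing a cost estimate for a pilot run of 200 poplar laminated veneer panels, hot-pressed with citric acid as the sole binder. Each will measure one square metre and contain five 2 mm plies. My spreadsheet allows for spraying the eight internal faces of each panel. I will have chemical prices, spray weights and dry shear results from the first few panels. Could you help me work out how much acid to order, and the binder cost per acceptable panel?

Change eight faces to four before you order. With this wood and binder, two equally treated faces delaminate severely, while a treated face bonds well to a bare one. The failure is known only from a brief observation, but your present layout risks paying for extra acid to make rejects.

Allow about 134 g/m² of 50% solution on one face per joint. Each panel then takes 4 × 134 = 536 g of solution, containing 268 g of acid. For 200 panels, you need 53.6 kg of acid on the wood, plus your measured spray losses. Don't spread that amount over all eight faces and assume the same result, because it is unknown whether placement or quantity causes the trouble.

Mark the sprayed sides, dry at 60 °C for 6 hours, and stack four sheets facing upward under an untreated fifth. Check your first panels for delamination and dry shear. Divide the binder cost per panel pressed by the fraction that pass, and base the order on four coated faces.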